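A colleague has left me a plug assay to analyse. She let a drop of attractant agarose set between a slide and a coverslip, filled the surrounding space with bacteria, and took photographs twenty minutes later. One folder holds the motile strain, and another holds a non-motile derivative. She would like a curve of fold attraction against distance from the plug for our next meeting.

I cannot assume the non-motile profile is flat. It may be almost empty beside the plug before rising to a plateau, probably because loading leaves a stagnant layer that only swimmers cross quickly. Dividing by it would inflate attraction.

I will request twenty-minute images of motile cells around buffer and a swimming receptor mutant around attractant. Using 10 µm bands from the actual gel edge, I will normalize each profile to its plateau and divide by those controls. The mechanism is untested, so I will check whether non-swimmers also leave an immediate gap around buffer.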